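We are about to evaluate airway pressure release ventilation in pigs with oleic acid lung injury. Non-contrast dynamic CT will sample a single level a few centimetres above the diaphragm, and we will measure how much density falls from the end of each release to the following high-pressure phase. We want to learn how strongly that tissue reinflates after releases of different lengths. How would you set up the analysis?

First establish whether reinflation brings lung of a different density into your slice, because a plain subtraction would count that as a change in aeration.

With contrast-enhanced dynamic CT, ventilated pigs show density increasing cranially midway between carina and diaphragm, so motion probably masks part of the fall. However, findings depend on the lab, and the gradient is reportedly missing from non-contrast breath-hold scans after oleic acid. Your animals could go either way.

In a few pigs, record your slice and its two immediate neighbours simultaneously, each 5 mm thick, while the ventilator cycles. Use your own non-contrast settings and segmentation. Compare their mean densities at end-release and at high pressure separately, without pooling injury groups, and watch a vessel junction for caudal travel.

An even profile means motion adds little bias, while lower density cranially may overstate reinflation. Publish the unadjusted fixed-plane fall for every release length, and describe it as probably conservative only where you find both denser lung cranially and caudal movement.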